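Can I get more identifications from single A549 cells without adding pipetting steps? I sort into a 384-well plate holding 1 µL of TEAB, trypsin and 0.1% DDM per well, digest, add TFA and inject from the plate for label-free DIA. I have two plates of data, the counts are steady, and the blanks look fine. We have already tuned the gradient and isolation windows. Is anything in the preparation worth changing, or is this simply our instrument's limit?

Counts like yours come from digests in which cysteines are never reduced. They can remain in disulfides or oxidize, so the search reports almost exclusively cysteine-free peptides. The runs look consistent, and further instrument tuning will not fix the chemistry.

Add DTT to your master mix and keep skipping alkylation. It maintains free thiols while the enzymes work, and your TFA then slows their reoxidation. You might gain up to roughly a fifth in precursors and about half that in proteins. Here is a starting recipe, which has not been optimized.

1. On the day, combine 100 mM TEAB (pH 8.5), 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM. Lys-C helps with missed cleavages, and the lower DDM can maintain recovery while sparing your LC. You need not precoat wells.
2. Collect one cell per 1 µL of mix.
3. Seal against evaporation and hold at 50 °C for two hours. Automate dispensing and incubation if you can, as that may help more than recipe changes.
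4. Add 3 µL of 0.5% TFA right away, aiming for about pH 2, and inject from the chilled plate.
5. Untick fixed carbamidomethylation. If you forget, the software will miss the very peptides you rescued.

Other groups have had mixed results, so spend one plate on 0, 0.5, 1 and 2 mM DTT. Match cell sizes, randomize the queue, and exclude match-between-runs and multi-cell references, which can blur differences. Take the smallest dose where cysteine precursors level off while totals and cleavage remain as good.

If you see no cysteine peptides, recheck step 5 before blaming old DTT. A decline in later injections suggests reoxidation, so look at acidity and time in the autosampler. Don't assume the plates will survive long storage. You should still alkylate if you later raise the pH to neutral or above, and avoid DTT when studying native disulfides.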